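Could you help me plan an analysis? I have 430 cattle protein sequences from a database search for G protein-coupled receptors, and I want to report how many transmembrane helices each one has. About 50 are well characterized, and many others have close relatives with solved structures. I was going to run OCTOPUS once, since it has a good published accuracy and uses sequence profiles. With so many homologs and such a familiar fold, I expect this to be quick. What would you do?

Test several predictors on your 50 known receptors before trusting any of them. Published accuracies come from benchmarks with redundant sequences removed. Your sequences resemble one another, so one blind spot can recur throughout the list. A tool that is usually right can miscount about half of a family, and neither profiles nor a familiar fold protects you.

1. Estimate from curated annotations how many entries should have seven helices, since your search may have caught nonmembers.
2. Remove signal and transit peptides. Wherever you remove a signal peptide, constrain the new N-terminus to be non-cytosolic.
3. Run predictors with different algorithms, such as SCAMPI-MSA, Philius, TMHMM and HMMTOP, alongside OCTOPUS. For each large subfamily, record the fraction of known receptors that each tool gets right. Spend most of your effort here.
4. Transfer experimental topology from homologs with over 40% identity and over 80% of your query's length, provided the alignment covers all helices.
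5. Weight each predictor by its per-protein accuracy, from 0 to 1, and experimental evidence by about 20. At each residue, a label's support is the summed weight of the sources giving it, divided by the total weight. Use these supports to constrain a topology hidden Markov model.
6. Calculate reliability as the mean posterior probability of the labels along the best path. Start with a cutoff near 0.85 and recalibrate it on your receptors.
7. Inspect counts other than seven, split votes and low reliabilities before calling any receptor unusual.

Report this consensus in preference to a single tool's output. If you only need a descriptive figure, curated annotations will serve equally well, though many are themselves predictions.

Experience differs between labs, and tool rankings can reverse even among GPCR collections. OCTOPUS may do well on yours, and step 3, run with your own versions and settings, is how to find out.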